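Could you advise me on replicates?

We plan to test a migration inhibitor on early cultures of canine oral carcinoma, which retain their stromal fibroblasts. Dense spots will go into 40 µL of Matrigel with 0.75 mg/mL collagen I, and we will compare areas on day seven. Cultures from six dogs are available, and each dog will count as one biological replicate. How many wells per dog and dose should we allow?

The usual worry is that wells will be mistaken for independent animals, but you are already counting by dog.

Before choosing a number, consider that your cells can reshape the material in which you measure them. Contractile cells attached to a fibre network tend to draw it together. That introduces a bias, which extra replicates will only estimate more precisely.

In human head and neck cultures, fibroblasts contract collagen-supplemented Matrigel, probably through integrins, and the gel typically fails after about five days. I suspect that canine fibroblasts could do likewise before your endpoint. Shrinkage might then pass for inhibition. Alternatively, if your compound relaxes fibroblasts, the controls would shrink most and could hide a real benefit.

I would therefore drop the collagen and pilot pure Matrigel at 4 mg/mL. Supply the stimulus for invasion in the feed, using complete Endothelial Cell Growth Medium 2 mixed 1:1 with filtered medium conditioned by the tumour fibroblasts. Pool that medium and store it at −80°C so that every plate gets the same batch.

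As this recipe comes from human cultures, run untreated wells from all six dogs for seven days in both your original conditions and these. Watch the gel edges, especially from day five. If the collagen-free wells stay intact and invade, use their variation to calculate your well numbers.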